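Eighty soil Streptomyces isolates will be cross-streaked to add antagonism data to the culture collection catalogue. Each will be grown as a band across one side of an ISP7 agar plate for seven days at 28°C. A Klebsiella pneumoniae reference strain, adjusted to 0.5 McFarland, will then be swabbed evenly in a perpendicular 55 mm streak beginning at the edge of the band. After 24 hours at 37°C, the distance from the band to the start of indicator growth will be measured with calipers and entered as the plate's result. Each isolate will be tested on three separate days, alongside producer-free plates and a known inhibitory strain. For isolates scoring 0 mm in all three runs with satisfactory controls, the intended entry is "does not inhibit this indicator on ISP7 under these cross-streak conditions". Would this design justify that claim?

A reading of 0 mm tells me that Klebsiella grew at the edge of the band. The catalogue entry says that it was not inhibited, so I have to be satisfied that an inhibited streak could not give the same reading.

An isolate might produce antibiotics only on another medium or after more than seven days, but the wording already confines the claim to these conditions. Producer-free plates show that the indicator grows on ISP7, and the known inhibitor shows that the assay can work. A standardized inoculum and three separate days make an occasional heavy swab an unlikely explanation for repeated zeros. Nutrient depletion could imitate antibiosis, though that mainly complicates the positive results.

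What happens along the rest of the 55 mm? The calipers stop at the first growth, which is adequate if inhibition is complete and strongest beside the producer. But partial inhibition can leave a thin film or scattered colonies right up to the band. A week-old Streptomyces culture also changes the nearby pH and nutrients and releases enzymes and several metabolites, each spreading differently. These could permit growth close to the band while an inhibitor acts farther out. A streak with a few millimetres of growth, a long clear gap and then more growth would score zero, exactly like an unaffected streak.

I expect such gaps to be uncommon and thinning to be more frequent, although I cannot predict either among these eighty isolates. Both could recur on all three days with perfect controls, because they would be properties of the isolate. Once the plates were discarded, nothing in the recorded number would expose the mistake, and catalogue users would pass over an active strain.

The zeros alone therefore would not justify the claim. I would keep the culture conditions, but compare each whole streak with the producer-free control and record any thinning or gap with its position. Only isolates allowing continuous growth of control density in all three runs would receive the proposed entry.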